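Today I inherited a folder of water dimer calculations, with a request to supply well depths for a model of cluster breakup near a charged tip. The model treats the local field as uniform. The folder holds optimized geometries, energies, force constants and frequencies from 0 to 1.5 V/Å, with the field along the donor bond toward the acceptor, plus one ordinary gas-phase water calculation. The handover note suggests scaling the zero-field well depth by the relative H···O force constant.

My only monomer was computed without a field, so subtracting against it would count each molecule's field stabilization as binding. Scaling by force constants won't rescue that, since they measure curvature and the model needs depth.

I'll optimize water in every field, dipole aligned, and supply D(F) = 2E_water(F) − E_dimer(F) from basis-extrapolated CCSD(T) energies, noting that it includes deformation and reorientation costs. The donor O–H red shift, checked against the monomer's, should corroborate strengthening above roughly 0.5 V/Å. Around that field, the stretch can soften while binding slightly weakens, so I'll keep any such dip in D.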